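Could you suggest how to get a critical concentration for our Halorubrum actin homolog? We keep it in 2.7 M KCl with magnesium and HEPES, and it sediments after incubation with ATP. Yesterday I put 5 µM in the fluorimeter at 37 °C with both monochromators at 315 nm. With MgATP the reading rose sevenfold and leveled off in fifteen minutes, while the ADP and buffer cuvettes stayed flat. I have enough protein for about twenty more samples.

Run an ordinary right-angle scattering titration in your present buffer. A haloarchaeal actin can sediment with ATP yet scatter too weakly to detect, and in that case it needs a crowding agent such as PEG 8000. Your sevenfold rise, absent from both controls, shows that your polymer is already easy to see. PEG would only risk shifting the critical concentration (Cc) and crystallizing the salt.

1. Prepare about ten concentrations from 0.1 to 5 µM in nucleotide-free buffer, along with a protein-free blank and an ADP control.
2. Start assembly with the same amount of MgATP as yesterday, and hold the tubes at 37 °C.
3. Read at 90° and 315 nm once the signals stop changing. Dilute samples may take much longer than fifteen minutes, so reread them.
4. Subtract the blank and fit intensity against total protein C with I = b + m·max(0, C − Cc), where b is the baseline and m is the slope.

If few points fall below the bend, spend your remaining protein there. Report the breakpoint as the apparent Cc in 2.7 M KCl.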